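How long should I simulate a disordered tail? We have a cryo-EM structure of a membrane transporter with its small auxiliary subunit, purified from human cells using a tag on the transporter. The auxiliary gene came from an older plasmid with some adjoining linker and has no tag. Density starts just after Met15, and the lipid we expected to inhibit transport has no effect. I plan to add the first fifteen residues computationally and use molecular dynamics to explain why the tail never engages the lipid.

Maps and assays like these can arise from a mobile tail, or from a tail that was never made. Linker bases ahead of the gene may shift initiation to Met15, and that product can still assemble. You could be simulating residues your sample lacked. First reclone without the linker, keeping residue 2, and make a deliberate Met15-start version. Compare both with your original preparation by high-resolution gel and lipid titration. Intact protein should run about 1.5 kDa larger than the control. This explanation is plausible but unproven, so confirm doubtful bands by mass spectrometry before spending computer time.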